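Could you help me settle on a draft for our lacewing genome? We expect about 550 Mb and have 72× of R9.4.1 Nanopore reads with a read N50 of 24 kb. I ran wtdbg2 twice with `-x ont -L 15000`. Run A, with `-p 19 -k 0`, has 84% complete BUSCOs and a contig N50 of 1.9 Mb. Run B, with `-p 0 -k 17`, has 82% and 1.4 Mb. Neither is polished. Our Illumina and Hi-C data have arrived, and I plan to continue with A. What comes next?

Hold on to B until you know which genes it contains. A was seeded with homopolymer-compressed k-mers and B with ordinary ones. Such runs can recover different genes and break in different places, so their combination may surpass A in both respects.

1. Confirm that BUSCO used the same version, lineage and options for both. From each full table, extract the complete genes with `awk '$2=="Complete" || $2=="Duplicated" {print $1}' full_table.tsv | sort -u`, saving them as A.ids and B.ids.

2. Run `comm -13 A.ids B.ids | wc -l` and divide by the number of genes searched. This is the crucial figure, an approximate ceiling on what B can add. It can be substantial even though B trails overall, although some of those genes will probably fail to transfer.

3. Align the drafts and look for B contigs that connect the ends of A contigs. If B offers no genes and no connections, continue with A.

4. Otherwise, give quickmerge A as the query and B as the reference. Start with `-ml 10000 -l 1400000`, where the second value comes from B's N50.

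5. Score the result while all three are unpolished, because consensus errors lower BUSCO scores. Accept it if completeness and contiguity both rise, duplication barely moves and the length remains reasonable for 550 Mb. False joins also raise N50, so that number cannot decide alone.

6. Polish the accepted draft with three rounds of Racon and then three of Pilon with your Illumina reads. Purge haplotigs at cutoffs read from your own coverage histogram.

7. Compare Illumina k-mers with the assembly to find lost or doubled sequence, then scaffold and correct misjoins on the Hi-C map.

The evidence for this approach is narrow, and step 5 is how you learn whether it helps your lacewing. Include a Flye draft there, since it could win without any merging.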